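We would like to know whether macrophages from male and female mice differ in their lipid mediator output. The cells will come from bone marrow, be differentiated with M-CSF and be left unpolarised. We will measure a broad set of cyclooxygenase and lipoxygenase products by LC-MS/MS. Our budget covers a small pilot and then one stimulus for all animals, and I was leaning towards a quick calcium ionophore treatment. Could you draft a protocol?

Build it around 1% v/v Staphylococcus aureus-conditioned medium for 3 hours. In C57BL/6J macrophages grown your way, this produces substantially more of these lipids in total than the customary 15 minutes with 2.5 µM A23187. A quick pulse risks comparing the sexes on only part of their capacity.

Spend the pilot on verifying that, as different laboratories get different answers. Take at least three mice, all of one sex, and test each animal's cells with both stimuli at both times, alongside matched controls. If the gap comes merely from products building up for longer, the 3-hour ionophore wells could close it.

You can prepare and process the samples as follows.

1. Under biosafety level 2 conditions, shake strain 6850 in brain heart infusion broth at 37 °C for 18 hours.
2. Clear the culture at 3,400 × g for 10 minutes and filter at 0.22 µm. Reserve enough for every animal, so that a batch change cannot pass for a sex difference.
3. Stimulate with 15 µL per well in 1.5 mL PBS containing 1 mM calcium chloride. Use 1% uninoculated broth as vehicle, and carry a cell-free blank throughout.
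4. When the incubation ends, combine the supernatant with 3 mL ice-cold methanol plus deuterated standards. Record cell viability.
5. Leave the samples at −20 °C for over 2 hours, then centrifuge for 10 minutes at 1,200 × g and 4 °C.
6. Dilute the supernatant with 8 mL water at pH 3.5, extract on C18 and analyse.

From the pilot, take each stimulus's highest yield of your targets above blank. Adopt ionophore only if it does at least as well with viable cells. In any other case, run males and females side by side with conditioned medium for 3 hours.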